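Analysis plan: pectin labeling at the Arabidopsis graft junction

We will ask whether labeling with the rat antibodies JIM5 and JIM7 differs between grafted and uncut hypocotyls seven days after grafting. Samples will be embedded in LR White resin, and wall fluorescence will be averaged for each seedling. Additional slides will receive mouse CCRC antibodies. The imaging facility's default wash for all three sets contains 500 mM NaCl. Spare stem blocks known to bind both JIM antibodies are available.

Rationale. JIM and LM antibodies bind less consistently to Arabidopsis LR White sections washed in 500 mM NaCl. Comparing group means straight from the default protocol could therefore attribute labeling failures to grafting. CCRC performance will not count as evidence that the JIM labeling worked.

Buffers. The alternative for JIM washes and anti-rat secondary dilution will be 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Both antibodies give interpretable labeling in it, but we assume no particular gain in reproducibility, as that has yet to be established. CCRC slides will be handled separately in the default wash.

Qualification. Before accepting any high-salt JIM data, we will label adjacent sections from the spare stems at 100 mM and at 500 mM NaCl (29.2 g/L), using about three slides per antibody and buffer. Antibody lots, dilutions, incubation times and exposure will be fixed. Each buffer will have controls lacking primary antibody, because reducing salt may increase background. The full set will be repeated on a separate day so that an intermittent failure has another chance to appear.

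Buffer selection. Specific signal will be wall fluorescence minus that of the matching control. We will examine its strength and its spread across slides and days. If either is better at 100 mM, that buffer will be adopted and any earlier labeling repeated. If both buffers perform well throughout, the default will be retained for that antibody. If both perform poorly, sample labeling will wait while we check the primary, secondary and tissue preparation.

Main comparison. Grafted and uncut samples will be processed together, with one buffer per antibody and the seedling as the unit of analysis. Fainter labeling could reflect fewer sites, masking or thinner walls. We will therefore report any reproducible decrease as a reduction in accessible binding sites.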